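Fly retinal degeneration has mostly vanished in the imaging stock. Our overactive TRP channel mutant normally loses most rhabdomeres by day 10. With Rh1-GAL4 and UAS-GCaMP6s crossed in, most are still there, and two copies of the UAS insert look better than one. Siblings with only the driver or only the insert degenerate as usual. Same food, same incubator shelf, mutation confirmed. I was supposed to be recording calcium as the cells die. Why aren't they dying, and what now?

GCaMP is probably protecting them by buffering the calcium that kills them. GCaMP6s binds calcium tightly, and rescue that needs both driver and insert and increases with dose fits well. Less likely, heavy expression of any protein could be lowering TRP levels or activity.

1. Cross in one and two copies of UAS-GFP, ideally at the same landing site, and count rhabdomeres blind at day 10. Normal degeneration argues against expression load.
2. Blot for TRP and Rh1 in newly eclosed flies, with and without GCaMP, and compare ERGs. Less TRP would suggest you have reduced the insult itself. Include wild types, since buffering can alter healthy cells too.
3. Express an unrelated buffer such as parvalbumin, or boost calcium extrusion with CalX. Rescue would support the calcium explanation. Check where the protein localises before trusting a negative.

For your recordings, try one copy of a lower-affinity sensor (GCaMP6f is only a modest step and may still protect), and confirm that degeneration returns. Alternatively, hold expression off with GAL80ts until a day or so before imaging, with temperature-matched controls. Either way, the imaged cells may be partly rescued, so measure the mutation's severity in sensor-free siblings. Also age your present single-copy flies to days 20 and 30, since they may simply die later. Blue excitation activates these cells, so keep exposures consistent.

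Keep the protected stock, because dose-dependent rescue could be a result in itself.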